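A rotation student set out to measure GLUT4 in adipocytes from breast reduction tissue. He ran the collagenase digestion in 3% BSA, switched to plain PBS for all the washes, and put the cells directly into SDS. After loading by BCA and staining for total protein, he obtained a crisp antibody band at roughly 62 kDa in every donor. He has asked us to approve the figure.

At 62 kDa, his band sits where albumin runs, while GLUT4 is expected nearer 54 kDa. Plain PBS washes can leave enough digestion BSA to bind antibody nonspecifically and inflate total protein, making true expression look low.

Hold the figure and probe the membrane for BSA. He should then isolate fresh cells with albumin omitted from the digestion onward, which is reasonable because they are lysed straight away. Recovery seems unaffected, but that is only lightly tested, so he should verify it on tissue divided between the two recipes.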